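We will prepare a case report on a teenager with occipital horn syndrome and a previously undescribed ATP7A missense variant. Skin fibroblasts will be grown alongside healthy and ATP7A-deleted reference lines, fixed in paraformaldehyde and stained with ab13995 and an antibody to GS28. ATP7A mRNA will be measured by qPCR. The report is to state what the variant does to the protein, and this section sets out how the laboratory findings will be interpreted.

If the patient's cells show no convincing staining, we will perform a Western blot before describing any protein loss. Some missense fibroblasts are unstained despite a normal band, and slightly reduced protein can also escape staining. A normal qPCR result will not replace the blot, because exon skipping can leave total transcript unchanged with no detectable protein.

Patient, healthy and deleted lysates will share one gel at 25 µg per lane. The membrane will be incubated overnight at 4 °C with ab13995 (1:1,000) and anti-GAPDH (1:5,000).

A weak or absent band will prompt sequencing of RT-PCR products across the mutated exon, interpreted with the mRNA amount. Healthy cells will provide the splicing baseline, since some of their transcripts omit exon 10.

If Golgi staining is visible, we will compare chelated and copper-loaded cells, taking persistence in copper as trapping.

Unstained cells with a normal band will be described as "protein present, location unresolved", and the report will conclude that protein loss is excluded, without assigning a trafficking defect.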